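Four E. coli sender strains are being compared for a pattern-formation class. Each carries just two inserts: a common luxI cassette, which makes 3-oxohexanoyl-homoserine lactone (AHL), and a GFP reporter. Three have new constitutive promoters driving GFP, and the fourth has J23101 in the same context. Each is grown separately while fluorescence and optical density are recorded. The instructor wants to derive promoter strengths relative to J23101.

Divide each strain's production rate per OD by that of the identically treated J23101 strain. The justification follows from how the signal accumulates.

Let p be promoter activity per cell. Cell number is proportional to OD, so for a stable reporter in steady exponential growth, background-subtracted fluorescence follows

dF/dt = k × p × OD.

Here k combines translation, maturation and instrument response. Rearranging gives

S = (dF/dt)/OD = k × p.

Average S over exponential growth. Matching the constructs and conditions makes k approximately equal across strains, so

S(test)/S(reference) = p(test)/p(J23101).

This is the strength in Relative Promoter Units, provided J23101 retains its normal activity. If it were repressed by a fraction r, the ratio would be too large by 1/(1 − r).

That can happen when reference cells contain both LuxR and AHL. These senders make AHL through LuxI, but none carries luxR. That source of repression is absent, so the factor is 1. The ordinary ratio stands, and keeping luxI in all four strains matches its burden.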